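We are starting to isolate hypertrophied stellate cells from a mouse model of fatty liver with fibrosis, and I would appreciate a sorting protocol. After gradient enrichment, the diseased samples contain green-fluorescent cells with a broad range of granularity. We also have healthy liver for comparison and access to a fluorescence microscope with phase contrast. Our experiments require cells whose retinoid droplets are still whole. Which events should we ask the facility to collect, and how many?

Ask for the green-bright cells with medium side scatter, and have the facility exclude the highest-scatter events. Granularity looks like a good guide to droplet content, but the uppermost cells mostly arrive opaque, with fluorescence filling the cytoplasm. A routine fluorescence purity check cannot tell them from the cells you want.

1. Run the sample through a 100 µm nozzle at roughly 25 psi. Gate out debris using logarithmic forward and side scatter, followed by doublets. Stain an aliquot with SYTO16 if the cell cloud is hard to identify.

2. Change side scatter to linear, which opens up bands that are crowded on a logarithmic display. Use the 561 nm laser for scatter if you can, as a precaution against droplet fluorescence excited at 488 nm. On the other axis, show logarithmic green fluorescence with 488 nm excitation and a filter near 513/26.

3. Draw the lower green boundary above your healthy sample and above the dim cells, which have no visibly fluorescent droplets.

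4. Split the bright population into medium and high scatter bands and collect a little of each. Examine 100–200 cells per band by phase contrast and green fluorescence, recording each as intact, opaque or non-fluorescent. Divide the number fluorescing only in distinct droplets by the total to obtain f.

5. Fix the upper scatter limit where opaque cells start to predominate, and collect the medium band. Try a lower limit if it still contains too many. Support for this approach comes from a single diet model and sorter, so trust your microscope and do not borrow channel values.

6. For N intact cells, request at least N/(f × r) events, where r is the recovery you measure. Expect f to be around one half and quite variable, and allow two to three times N before handling losses.

7. Inspect the final sample and use it that day, as culture increases the opaque share. Select visibly intact cells for individual measurements, and remember that bulk assays will include some opaque ones.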